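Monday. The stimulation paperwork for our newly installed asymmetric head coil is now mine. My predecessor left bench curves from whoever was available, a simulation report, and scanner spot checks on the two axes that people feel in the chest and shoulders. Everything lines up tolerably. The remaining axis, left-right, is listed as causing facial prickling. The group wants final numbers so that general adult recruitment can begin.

The missing measurement is the one I can least afford to infer. Facial thresholds respond much more to insertion depth, so heads lying slightly too far out could leave both spot checks looking fine. At around 20 mT/m per centimeter, two unnoticed centimeters would mean 40 mT/m of imaginary headroom. That slope is borrowed from a single coil, and ours may differ.

“Whoever was available” bothers me too. An older group would push left-right thresholds up further. Reproducing the bench in simulation settles neither issue.

Before signing, I will request left-right scanner sessions with about 25 adults representative of our recruitment, making sure the young end is covered. Each needs the working RF coil, maximum practical insertion, and an image locating the glabella relative to isocenter. I will bracket first sensation over several ramp durations, then redo it with 2 and 4 cm of withdrawal.

Everyone stays in the logistic fit, even those who feel nothing, with age and offset as covariates. The final number must sit under the fitted 50% amplitude for our youngest people lying farthest in.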